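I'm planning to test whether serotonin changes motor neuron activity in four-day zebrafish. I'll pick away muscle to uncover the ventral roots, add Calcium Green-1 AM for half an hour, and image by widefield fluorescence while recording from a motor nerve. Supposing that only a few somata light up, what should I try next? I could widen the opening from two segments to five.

Both your first attempt and your fallback assume that more exposure means more uptake. That can fail when a label travels along fine structures running through the material being removed, because each effort to improve access destroys more of the delivery route.

This dye is thought to reach the somata through motor axons in the muscle. Picking fibres away may cut them, harming your nerve recording too, and half an hour may be too short. A wider opening could even look like a success by letting dye reach interneurons, whose responses to serotonin you would then credit to motor neurons. These risks are inferred, and their size is unknown.

I would dissect less, since most local motor neurons load without any nerve being uncovered. Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), and dilute it 1:50 in Ringer's solution. Take a fresh, anesthetized larva and remove only the midbody skin, on both sides. Leave the dye on the undamaged muscle for a full hour in darkness, wash well, and record the nerve at a cleft between muscle segments.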